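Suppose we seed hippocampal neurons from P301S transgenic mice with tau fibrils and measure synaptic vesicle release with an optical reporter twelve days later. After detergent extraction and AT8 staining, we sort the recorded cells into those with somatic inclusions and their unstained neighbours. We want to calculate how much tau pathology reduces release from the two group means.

Let unaffected neurons release R and affected neurons R − d. Extraction can hide seed-induced AT8 staining, so suppose a fraction f of unstained neighbours is equally impaired. Neighbours then average R − fd, and subtraction yields only (1 − f)d. Estimate R from unseeded P301S cultures and compare the neighbours with it.

Reducing f requires recognising affected neighbours. Since laboratories report differing results, pilot unextracted AT8 first. If it separates seeded from unseeded cultures, classify without extraction, giving early pathology its own group. If it is high regardless, classify only inclusions, using MC1, pFTAA or extraction.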